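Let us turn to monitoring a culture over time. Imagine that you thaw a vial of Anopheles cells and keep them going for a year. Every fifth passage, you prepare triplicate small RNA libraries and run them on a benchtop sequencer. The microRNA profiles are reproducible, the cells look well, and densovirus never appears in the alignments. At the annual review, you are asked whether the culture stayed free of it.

All those time points feel persuasive, but each asks the same question: are these cells making small RNAs from the virus? A persistently infected stock may make essentially none, even though the same line down the corridor makes lots. Replication then repeats the blind spot. We have little evidence on how often that occurs, so your honest answer today is "undetermined."

To do better, go after the virus itself in your own cells. Take total RNA from the current passage and an early frozen one, make random-primed cDNA, and run PCR for two viral regions and a host gene, with positive and water controls. Remember that this is a DNA virus, so compare untreated, DNase-treated and RNase-treated samples. If the signal outlasts DNase and needs reverse transcriptase, you have transcripts. If it outlasts RNase, you have DNA. Check that both regions agree, and look further along the genome if you suspect an integrated piece.

One confirmed positive outweighs your whole year of empty alignments. Only a controlled negative lets you say "virus not detected."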